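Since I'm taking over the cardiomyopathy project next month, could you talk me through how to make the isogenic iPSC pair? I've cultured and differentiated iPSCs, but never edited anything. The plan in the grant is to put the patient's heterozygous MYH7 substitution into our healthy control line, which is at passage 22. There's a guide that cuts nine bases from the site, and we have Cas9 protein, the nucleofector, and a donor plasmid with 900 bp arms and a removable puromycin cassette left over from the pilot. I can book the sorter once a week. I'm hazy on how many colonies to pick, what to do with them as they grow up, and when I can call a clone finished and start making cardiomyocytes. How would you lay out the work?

I'd try Cas9 protein with a single-stranded oligo donor first, keeping the plasmid in reserve. A cut nine bases away is workable, and you avoid a second cloning round to remove the cassette. Allow three to four months.

Karyotype and bank the parent, sequence the target, and check that your guide and primers distinguish MYH7 from the very similar MYH6. Order an oligo of about 120 bases carrying the substitution and, unless that already prevents recutting, a silent PAM change away from splice sites. Nucleofect about a million cells with roughly 60 pmol Cas9, 120 pmol guide and 100 to 200 pmol oligo, and recover them in ROCK inhibitor.

Sequence the pool after three days, then sort single cells into three or four 96-well plates with CloneR or CEPT at your next booking. Mark wells with one colony, and after 10 to 14 days split about 96 into duplicate plates, one to freeze and one to sequence. That should suffice at 10% editing, but pick 200 at 5%. Many edited clones will have an indel on the other allele. If that dominates, repeat with an equal amount of oligo carrying only the silent change.

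Below about 1 to 2%, switch to the plasmid, after checking its sequence. Select with around 0.5 µg/ml puromycin, guided by a kill curve, and screen 48 colonies across both junctions and the untargeted allele. Then excise the cassette, reclone, and exclude leftover cassette and backbone.

A clone is finished when it shows a clean heterozygous sequence, no rearrangement by long-range PCR, intact top off-target sites and MYH6, normal pluripotency markers, matching identity and no mycoplasma. Confirm one normal and one mutant copy by ddPCR against a reference gene, especially if you used the plasmid, because a duplication that keeps an extra normal copy can pass both PCR and sequencing. Also run a SNP array, since 20q11.21 gains escape ordinary karyotyping. Bank three independent heterozygotes and two unedited sibling clones, which control for the cloning itself. You can start pilot differentiations while the checks run, and use those cardiomyocytes to confirm that both alleles are expressed and correctly spliced.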